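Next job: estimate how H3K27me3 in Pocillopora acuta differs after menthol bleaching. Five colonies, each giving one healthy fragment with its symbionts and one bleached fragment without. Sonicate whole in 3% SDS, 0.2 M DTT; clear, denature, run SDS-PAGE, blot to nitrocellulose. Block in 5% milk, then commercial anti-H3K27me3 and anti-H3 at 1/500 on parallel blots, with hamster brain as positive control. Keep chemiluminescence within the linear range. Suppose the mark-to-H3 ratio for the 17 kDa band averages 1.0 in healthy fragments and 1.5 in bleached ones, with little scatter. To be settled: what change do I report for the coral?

The first thing I notice is that only the healthy extracts contain much algal material. If symbiont protein added to the H3 band without adding to the H3K27me3 band, it would depress the healthy ratio, and losing the algae would look like a gain in methylation. To turn a true 1.5 into 1.0, though, the symbionts would have to supply a third of the healthy H3 signal, and more if they also carried the mark.

Is that likely? These symbionts are dinoflagellates, which package their DNA mainly with other proteins and make only small amounts of rather divergent histones. Their large genomes therefore do not bring a corresponding load of H3, and host cells outnumber them too. Even if sonication broke every alga, I would expect very little H3 signal from them. An unrelated algal protein would have to both run at 17 kDa and cross-react strongly, which is possible but has nothing here to suggest it. Bands elsewhere would not enter my ratio. Coral H3, meanwhile, is highly conserved, so it should be recognised well and run alongside the hamster band.

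I also wonder about degradation in stressed tissue, since cleavage of the H3 tail can remove K27. Direct extraction into strong SDS limits proteolysis after sampling, and substantially clipped H3 would run below the band I am measuring. Any shortened H3 that did get counted in the denominator after bleaching would lower the ratio, so it would not explain this rise.

I would report that H3K27me3 relative to H3 is about 50% higher in the coral after menthol bleaching, a 1.5-fold increase, with the interval calculated from the five colony pairs. That is a bulk measurement across host tissue for the menthol treatment as a whole, and it needs no correction for symbiont loss.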